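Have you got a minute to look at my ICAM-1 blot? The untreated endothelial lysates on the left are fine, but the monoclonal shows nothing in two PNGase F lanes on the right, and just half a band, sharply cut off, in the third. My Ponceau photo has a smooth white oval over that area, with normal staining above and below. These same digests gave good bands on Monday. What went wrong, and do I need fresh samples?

That sounds like an air bubble trapped between the gel and membrane, and you shouldn't need fresh samples. The white oval shows that no protein transferred there, and the half band marks the bubble's edge. A digestion problem would follow the lanes, and Monday's blot shows that these digests were good.

Reprobing won't recover the bands, so run the leftovers on a new gel:

1. Load untreated and digested samples together again, warming and mixing them first to redissolve any SDS.
2. Wet the membrane evenly, using methanol first if it's PVDF, then soak it in transfer buffer for five minutes. A dry patch can leave a similar blank, so look for spots that stay opaque white.
3. Assemble the sandwich with everything soaked, rolling gently after placing the membrane and again after the last filter paper.
4. Check that the cassette closes snugly, and replace flattened sponges.
5. Stain with Ponceau before blocking, so you catch any gaps before using antibody.

If a blank returns in the same place, inspect the pads and cassette or electrode plate for poor contact.

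If the digests are running low, half the load with a longer exposure will probably do, provided you reduce the untreated lanes to match. If they're gone, just digest another aliquot of the same lysates.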